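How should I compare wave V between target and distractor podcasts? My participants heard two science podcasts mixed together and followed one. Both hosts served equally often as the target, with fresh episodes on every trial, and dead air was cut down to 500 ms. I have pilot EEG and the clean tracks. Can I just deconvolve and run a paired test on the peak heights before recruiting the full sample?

**Best answer:** That test could find a difference without any brainstem change, for two reasons.

Episodes from the same host can produce substantially different responses. Redesign so every segment is both target and distractor, in counterbalanced order.

Also, your shortened dead air still drives cortical offset and onset responses, which vary with attention. Deconvolution turns them into a slow drift running from negative lags through 0–15 ms. An early latency therefore proves nothing about origin.

After causal 30–2000 Hz filtering, epoching and clock correction, set the EEG to zero wherever either host pauses for more than 490 ms. Leave the timeline intact, reuse this EEG for both podcasts, and report how much you blanked. Then calculate `IFFT[Σ b·conj(X)·Y / mean(|X|²)]` over trials. Here X is the transformed, summed output of an auditory nerve model, Y is the transformed EEG, and b holds inverse EEG variances scaled to total one. Delay the result by the model's latency.

The drift is not widely documented, so check your own negative lags before and after blanking. Test peaks only when those baselines coincide.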